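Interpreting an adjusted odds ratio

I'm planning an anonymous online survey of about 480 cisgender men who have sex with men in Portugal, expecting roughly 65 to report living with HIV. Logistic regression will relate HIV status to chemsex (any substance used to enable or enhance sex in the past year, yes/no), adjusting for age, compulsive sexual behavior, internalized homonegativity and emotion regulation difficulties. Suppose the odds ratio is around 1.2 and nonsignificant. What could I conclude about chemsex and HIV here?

Let's start with where the chemsex idea comes from. It was developed around men using methamphetamine, mephedrone and GHB/GBL, often in long sessions with several partners and sometimes by injection. A yes/no variable works there because the men answering yes share broadly similar routes to HIV exposure. Does our question preserve that? As worded, it also admits alcohol, cannabis, poppers and erectile drugs. Some of these carry their own associations with HIV, but we have no reason to expect a common effect, and in a general online sample their users will probably outnumber users of the core drugs.

We can size that up with illustrative numbers. Suppose that among HIV-negative men who answer yes, one in ten uses the core drugs, which carry an odds ratio of 3, while the remainder have an odds ratio of 1. Pooling gives roughly 0.1 × 3 + 0.9 × 1 = 1.2. A tripling of the odds could therefore produce exactly our result, and recruiting more men would only estimate the diluted figure more precisely.

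Next we need the interval. With 65 cases and perhaps 30% exposed, the standard error of the log odds ratio is roughly 0.3, giving 95% limits of about 0.7 to 2.2. Even for the broad exposure, we could not exclude a doubling.

Timing also limits us. Many diagnoses will predate the past year, and drug use can rise or fall after diagnosis, so we are measuring an association with living with HIV, which says little about acquiring it.

We could conclude only that broadly defined sexualized substance use showed no clear adjusted association with reported HIV status. We could not conclude that chemsex is unrelated to HIV, and a stronger association with the core drugs is quite plausible. Before launching, we should ask about each substance, frequency, injection and diagnosis year, then prespecify a comparison of core drugs, other substances only and none, accepting that the core group may be small.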